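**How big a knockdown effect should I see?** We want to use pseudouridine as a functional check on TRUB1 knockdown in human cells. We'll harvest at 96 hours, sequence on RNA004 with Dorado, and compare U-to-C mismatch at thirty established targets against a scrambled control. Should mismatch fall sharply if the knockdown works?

**Best answer:** You're planning to watch a sequencing error go away. If a more accurate system has already eliminated most of that error, the control starts near the floor, and a real change has little room to show.

RNA004 can miscall even fully modified pseudouridines only a few percent of the time. Both samples could therefore look alike, and you might discard an effective knockdown. This isn't consistent across labs, so check mismatch against Dorado occupancy in your scrambled sample, ideally alongside modified oligos.

Compare Dorado occupancy instead, with no mismatch filter and no C calls counted as modified. Require 20 valid reads per site in each sample, and subtract each 9-mer's false-positive rate in identically processed unmodified RNA. Choose targets reaching 20% in the control, trust most those with independent chemical support, and follow their adjusted occupancy after knockdown.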